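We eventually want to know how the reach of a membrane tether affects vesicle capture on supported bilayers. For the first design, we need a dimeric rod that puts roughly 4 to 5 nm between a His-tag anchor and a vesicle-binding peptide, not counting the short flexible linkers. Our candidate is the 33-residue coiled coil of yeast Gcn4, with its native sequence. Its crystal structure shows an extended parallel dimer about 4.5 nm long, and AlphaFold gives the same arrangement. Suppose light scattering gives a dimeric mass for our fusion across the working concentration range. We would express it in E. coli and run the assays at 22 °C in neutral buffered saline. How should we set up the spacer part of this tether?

A coiled coil rises about 0.15 nm per residue, so 33 residues give just under 5 nm, or slightly less with frayed ends. That agrees with the crystal structure. Because the dimer is parallel, both anchors will sit at one end and both binding peptides at the other. The natural design is simply to use the native sequence.

Imagine that this tether then gave the wrong reach. The most plausible cause would be that the short zipper came apart on dilution, since its separate chains are largely disordered. Neither a crystal nor AlphaFold would exclude that. However, your light scattering shows a dimer of the actual fusion across the working range. Neutral saline at 22 °C suits this fold, and confinement on a bilayer should raise the local concentration and favour pairing further. I see no reason to add stabilising mutations or a disulfide.

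Could it be a dimer of the wrong shape? The native buried asparagine favours the parallel, aligned arrangement, and changing the core could introduce trimers or tetramers. Could it stick to the membrane? The strongly basic DNA-binding region of Gcn4 is absent, and the zipper buries most of its hydrophobic surface, so that seems unlikely too.

The rod can tilt on its flexible linker, which means that its length is not a fixed height above the bilayer. But you asked for separation between anchor and peptide, and tilting preserves that. Having two peptides may also strengthen capture, although this will not confuse your later length comparisons if those tethers remain dimeric and are used at matched density.

Use one copy of the native 33-residue Gcn4 coiled coil per chain, with the His-tag at the amino terminus, the vesicle-binding peptide at the carboxyl terminus, and a short flexible linker at each junction. Keep those flanking parts unchanged in later designs. I am confident that this will provide roughly 4 to 5 nm of spacer, and I would build it without further engineering or additional checks.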